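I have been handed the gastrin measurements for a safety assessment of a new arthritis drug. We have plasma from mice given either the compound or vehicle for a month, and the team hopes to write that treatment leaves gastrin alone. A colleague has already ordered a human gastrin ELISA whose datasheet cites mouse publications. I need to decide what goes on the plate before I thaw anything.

I need plasma from several mice known to have high gastrin, plus matched normals, because even a published human kit can miss that elevation. I will include spikes and dilutions, but neither proves that it recognises mouse hormone. Evidence of such failure is thin, so I will test this kit directly. The control ratio, exp(mean ln high − mean ln normal), must show roughly the expected rise, with its Welch interval clearly above one. Otherwise I cannot claim that gastrin is unchanged, and my unthawed aliquots go to a mouse-validated radioimmunoassay.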